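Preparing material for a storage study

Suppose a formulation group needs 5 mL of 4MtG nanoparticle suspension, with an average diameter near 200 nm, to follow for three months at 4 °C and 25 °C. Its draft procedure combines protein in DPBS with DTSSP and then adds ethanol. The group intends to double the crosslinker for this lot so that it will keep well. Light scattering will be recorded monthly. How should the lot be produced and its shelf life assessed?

A storage study must begin with particles of the intended size. With 4MtG, more DTSSP during desolvation gives larger particles, so doubling it risks spending three months on a lot that was oversized from the first day. The crosslinker should be left out while the particles form.

A workable route to the required volume is five parallel batches. For each, drip 4.8 mL of absolute ethanol at 1 mL/min into 1.2 mL of protein at 3.2 mg/mL in DPBS, stirring at 600 rpm at room temperature. Pellet at 15,000 × g for 15 minutes and sonicate into 1 mL of DPBS. Only then add DTSSP to 5 mM, and stir for one hour at 4 °C. Quench with 30 mM Tris-HCl, pH 7.4, for 15 minutes, pellet at 20,000 × g for 30 minutes at 4 °C, and sonicate into 1 mL of DPBS.

Expect average diameters of roughly 200 nm. Pool the batches, record size and protein recovery, and divide the pool between the two temperatures. Judge shelf life by the monthly changes from that baseline.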